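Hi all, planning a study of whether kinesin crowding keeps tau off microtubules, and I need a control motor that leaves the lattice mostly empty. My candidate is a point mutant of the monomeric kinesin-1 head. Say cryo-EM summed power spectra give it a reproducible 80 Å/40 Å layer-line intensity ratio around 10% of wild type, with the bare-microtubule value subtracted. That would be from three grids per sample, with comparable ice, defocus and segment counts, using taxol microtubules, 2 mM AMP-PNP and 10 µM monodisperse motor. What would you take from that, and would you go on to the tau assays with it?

The 80 Å layer line reports one motor head per tubulin dimer, while the 40 Å line comes largely from the tubulin monomer repeat. For heads scattered randomly over the lattice, the 80 Å amplitude grows in proportion to occupancy. A power spectrum records intensity, which is amplitude squared. A signal at 10% of wild type therefore suggests an occupancy near the square root of 0.1, or about 32% of wild type.

With 10 µM motor and AMP-PNP, wild type should be close to saturation, so the mutant could occupy roughly one dimer in three. That is substantial crowding for tau, whose binding region extends along several dimers. At that occupancy, the chance of three consecutive sites all being free is only about 0.3.

Comparable ice, defocus and segment counts across three grids make an imaging artefact unlikely, and monodispersity argues against loss of motor to aggregation. The reduction is credible, but its conversion to occupancy is approximate. Bound heads also contribute at 40 Å, and subtracting the bare intensity does not remove interference between motor and tubulin scattering. Distribution matters more: if a tenth of the segments were fully decorated and the rest bare, summed intensity could also be 10%. Conversely, attached but mobile heads would contribute little to the layer line while still taking up space. The spectra thus show reduced ordered decoration without establishing a nearly empty lattice.

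The distinction affects the tau experiment directly. If the control itself displaces tau, the contrast with wild type shrinks, and real exclusion could be missed.

The mutant should not go into tau assays on this evidence alone. First measure bound heads per dimer by co-sedimentation, alongside wild type, at the concentrations and in the buffer intended for those assays. If occupancy is around a tenth or less, proceed with it. If it is near a third or higher, as the simplest reading suggests, choose a weaker-binding mutant.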